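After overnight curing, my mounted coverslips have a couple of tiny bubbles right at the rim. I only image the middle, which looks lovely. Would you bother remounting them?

No, I'd leave them. Tiny bubbles at the rim won't affect imaging in the middle, and lifting a cured coverslip is much more likely to damage the cells.

If you're keeping the slides for more than a few days, seal the edges with clear nail polish, provided your mountant allows it, and store them flat in the dark at its recommended temperature. I'd only remount if air started creeping into the area you need. In that case, soak the slide in warm PBS until the coverslip slides off by itself, then mount it in fresh medium.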